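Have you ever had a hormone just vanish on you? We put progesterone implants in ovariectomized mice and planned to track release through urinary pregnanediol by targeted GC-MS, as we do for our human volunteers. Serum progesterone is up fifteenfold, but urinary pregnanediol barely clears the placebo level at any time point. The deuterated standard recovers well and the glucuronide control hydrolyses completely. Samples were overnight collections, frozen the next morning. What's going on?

Your progesterone is most likely leaving as metabolites that your method doesn't monitor. Pregnanediol glucuronide is a major product in humans, but mice favour different reductions and extensive hydroxylation, including at positions 6 and 16. Your serum shows that the implants work, your controls clear extraction and glucuronide hydrolysis, and pregnanediol should easily survive overnight collection.

The quickest test is to run implanted and placebo urine pools in full scan as methoxime-TMS derivatives. Look for peaks that rise with treatment, especially hydroxylated pregnanolones and pregnanediols, and check your existing traces for pregnanediol isomers at other retention times. Build the targeted method around whichever peaks track serum across individual animals.

If that shows little, consider sulfates, since complete glucuronide hydrolysis says nothing about them. Split a pool and add solvolysis to one half. The other possibility is biliary excretion, as mice pass much of their steroid output in faeces. Extract dried pellets with 80% methanol and compare the groups the same way.

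If you only need to confirm release, I'd switch to small serial blood samples for progesterone by LC-MS/MS, taken at a consistent time of day. Keep the implants when you remove them, too: subtracting their residual progesterone from that in unused implants gives you each animal's total delivered dose.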